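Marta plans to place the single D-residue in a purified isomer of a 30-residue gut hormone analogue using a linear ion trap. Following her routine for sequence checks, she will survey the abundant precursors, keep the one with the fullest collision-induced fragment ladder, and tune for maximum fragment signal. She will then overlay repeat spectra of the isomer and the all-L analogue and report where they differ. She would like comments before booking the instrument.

Epimers give fragments of identical mass, so the evidence for a site lies in relative intensities, and those differences can depend on precursor charge. Under HCD, 4+ liraglutide betrays central D-residues by gains in neighbouring doubly charged y ions. Its 3+ ion does not, despite a full ladder. Marta's selection rule could thus discard her only informative precursor, and tuning for signal may cost contrast too.

It is not established that the effect occurs in an ion trap or in her analogue. She can find out with a known central epimer. At every abundant charge, she should scan the energy and record 20 spectra each of that epimer and the all-L form. She should divide each confidently matched b or y intensity by the matched sum, keeping charges separate, and t-test the differences. Success means a significant change near the known site that separate all-L runs do not show.

Her report must confirm candidates with synthetic standards and treat identical overlays as inconclusive. I recommend booking the standard comparison first, and switching techniques if no condition distinguishes the pair.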